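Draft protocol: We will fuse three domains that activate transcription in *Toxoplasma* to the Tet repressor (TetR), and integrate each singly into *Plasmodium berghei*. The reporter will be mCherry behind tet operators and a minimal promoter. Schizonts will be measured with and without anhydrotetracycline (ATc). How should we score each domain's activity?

Comments: Each domain arrives on a carrier, and switching off both together lets the passenger collect credit for the carrier's effects. Nanodisks that deliver signalling proteins, for example, can expand mouse blood progenitors even when empty, for unknown reasons.

Your carrier is TetR, which can drive expression by itself in *P. berghei*. Scoring the drop with ATc could therefore pass an inactive domain, whatever it does in *Toxoplasma*. Score the excess over TetR instead.

1. Build a single-copy TetR-only line with the same locus, promoters and reporter, and confirm comparable TetR expression.
2. Using untreated means, calculate (fusion − wild type)/(TetR-only − wild type). If the denominator is near zero, report fusion minus TetR-only.
3. Call a domain active only if it significantly exceeds TetR-only across independent experiments.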